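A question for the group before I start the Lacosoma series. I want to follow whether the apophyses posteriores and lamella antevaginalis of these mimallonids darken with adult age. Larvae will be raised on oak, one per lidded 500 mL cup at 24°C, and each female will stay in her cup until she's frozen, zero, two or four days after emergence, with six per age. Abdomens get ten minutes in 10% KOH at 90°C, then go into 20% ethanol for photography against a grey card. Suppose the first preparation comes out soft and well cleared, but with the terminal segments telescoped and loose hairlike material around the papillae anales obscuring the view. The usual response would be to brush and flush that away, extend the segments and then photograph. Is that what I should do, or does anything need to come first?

Brushing can't be undone, so my first thought is whether that material could be something you'd want to keep. In a wild female I might wonder about something left by a male, or debris picked up while laying. Yours will have been alone in their cups from larva to freezer, so mating is excluded. Loose hairs there are most likely her own scales, freed during maceration. Even if they came from a specialised terminal tuft, you're measuring the colour of two sclerites, and loose scales are no part of that.

Could cleaning remove the colour itself? Tanning and melanisation lie within the cuticle, so a soft brush and dilute ethanol won't lift them, whereas scales left over the lamella could make it look darker. Tearing is possible with slender apophyses, but a soft, well cleared abdomen is just the sort that extends easily.

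Would a photograph before extension preserve anything useful? I don't see what. The degree of telescoping isn't your variable, and nested segments put extra layers of cuticle over the structures, which would spoil a darkness reading. Extending them is what makes the females comparable.

That leaves the KOH, which can lighten cuticle. But every age gets the same ten minutes at 90°C, and this preparation has already cleared, so there's no reason to digest it further, and nothing done before brushing would change that exposure.

I'm confident nothing needs to come first. Brush and flush the material away in the 20% ethanol, gently extend the segments, and photograph against the grey card as planned.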